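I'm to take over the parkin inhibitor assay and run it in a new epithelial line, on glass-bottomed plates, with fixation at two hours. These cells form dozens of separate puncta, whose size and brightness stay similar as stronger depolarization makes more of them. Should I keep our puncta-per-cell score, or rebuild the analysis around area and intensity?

I'd be using a number of objects to stand for an amount, in unfamiliar cells. That goes wrong when material collects into a shared mass, which registers once however much it holds. In lines that gather parkin into one or two big puncta, an inhibitor can thin them out without lowering the count, so total area and punctum-to-cytoplasm intensity are needed.

But that requires recruitment to change the size of objects while leaving their number alone. Mine do the opposite: they stay distinct and alike, and multiply with the stimulus. Less recruitment will mean fewer puncta. I'll keep the existing score, run the usual doses with and without depolarization, and compare mean counts across independent plates.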